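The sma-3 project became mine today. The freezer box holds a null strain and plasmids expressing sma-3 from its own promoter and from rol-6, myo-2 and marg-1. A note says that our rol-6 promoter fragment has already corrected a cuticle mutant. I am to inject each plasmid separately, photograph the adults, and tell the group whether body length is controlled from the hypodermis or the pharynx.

The only hypodermal driver in this box comes from a collagen gene. Despite correcting a cuticle defect, rol-6 may give no Smad rescue alone, and dpy-7 carries a similar risk. I'll build elt-3::sma-3 first and run it beside rol-6, since the preference hasn't held in every lab.

I'll also inject myo-2 and marg-1 together, with and without the rol-6 plasmid, scoring each line against its array-free siblings. A construct that does nothing alone can add considerable length in that mix, so I won't exclude the hypodermis before seeing this comparison.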